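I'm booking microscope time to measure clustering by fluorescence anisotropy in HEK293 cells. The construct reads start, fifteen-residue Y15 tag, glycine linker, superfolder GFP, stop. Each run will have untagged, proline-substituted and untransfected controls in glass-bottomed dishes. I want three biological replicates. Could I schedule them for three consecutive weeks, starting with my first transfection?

Your timetable depends on a small assembly module working where you have attached it, and a badly placed one can mean weeks of recloning. With Y15, the troublesome arrangement is a chain that finishes on the tag. Assembly is then weak, for reasons still unknown, unless an HA epitope is added after it.

Your tag leads the protein and is full length. On superfolder GFP in mammalian cells, that is an established working arrangement, which gives both puncta and a drop in anisotropy.

Book the three weeks. Use a fresh transfection each time, keep the interval before imaging constant, and measure all four dishes in the same session. Subtract the untransfected background from each polarization channel, correct for detector bias, and treat each week's mean as one replicate. Expect roughly half the anisotropy of the untagged protein.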